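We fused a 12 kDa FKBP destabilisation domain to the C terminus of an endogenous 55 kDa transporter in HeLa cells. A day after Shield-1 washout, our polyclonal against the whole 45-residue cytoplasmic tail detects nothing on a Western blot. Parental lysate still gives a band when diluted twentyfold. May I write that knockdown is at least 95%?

You first need to show that the antibody detects the tagged transporter. Your dilution only measures sensitivity to native protein. A tail serum can lose all binding when its target terminus is fused, even on a denaturing blot, possibly because its dominant antibodies need the free carboxyl group. The lane would then be empty whether or not washout worked. Nobody knows how common this is, so check your own serum.

Prepare duplicate blots of parental and tagged cells, with and without Shield-1. Probe one with your serum and the other with an antibody against a region far from the tail. The deciding lane contains tagged cells kept on Shield-1, which must show a band about 12 kDa above the native position.

If both antibodies show it, either will do. If only the second does, reserve your serum for finding leftover untagged transporter. If neither does, you have not confirmed expression.

Once you have that band, calculate knockdown as 1 − (washout signal / Shield-1 signal), normalised for loading and within the linear range. Repeat your dilution series with stabilised tagged lysate to set the detection limit.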